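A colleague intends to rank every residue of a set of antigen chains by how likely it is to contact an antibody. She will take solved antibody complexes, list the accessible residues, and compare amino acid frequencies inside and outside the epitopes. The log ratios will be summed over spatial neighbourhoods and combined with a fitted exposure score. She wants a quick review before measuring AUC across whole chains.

One step should change. A table restricted to accessible residues gives a lower whole-chain AUC, and the penalty grows as the cutoff tightens. Her exposure score looks as though it should compensate, but even after refitting it recovers only part of the loss. Probably the full table helps by telling core from surface, though its larger counts may matter too. The remedy is the same under either explanation. She should drop the accessibility filter and take the log of each amino acid's epitope frequency over its frequency among all non-epitope residues.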